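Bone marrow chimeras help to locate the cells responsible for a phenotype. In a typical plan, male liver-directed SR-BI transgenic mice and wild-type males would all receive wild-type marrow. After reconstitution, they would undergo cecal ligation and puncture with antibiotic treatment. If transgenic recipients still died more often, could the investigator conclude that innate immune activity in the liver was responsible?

The usual first move is to confirm engraftment and assign the remaining difference to the liver. Recipients, however, keep their own adrenals. In untransplanted male overexpressers, these glands hold very little lipid even at rest, and corticosterone in early sepsis runs roughly 40% below wild-type levels. Check whether this carries over to chimeras by comparing the recipient groups' serum corticosterone 24 hours into sepsis, at the same point in the day.

Then try a small experiment in which each recipient genotype gets either vehicle or glucocorticoid with mineralocorticoid. Score rescue against vehicle-treated recipients of that genotype, since a treatment that harms controls can also make survival look equal.

Why should a gland that barely expresses the transgene suffer? The likely explanation is that the liver captures HDL cholesterol that would otherwise supply corticosterone synthesis. The choice of design does not depend on that explanation being right, because a hormone shortfall confounds the comparison however it arises. Build both treatment arms into every recipient genotype from the outset.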